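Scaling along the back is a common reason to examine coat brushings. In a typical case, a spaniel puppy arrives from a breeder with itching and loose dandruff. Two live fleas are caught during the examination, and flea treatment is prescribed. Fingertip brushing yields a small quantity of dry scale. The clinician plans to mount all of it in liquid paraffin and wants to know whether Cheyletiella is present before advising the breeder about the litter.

Mount the whole sample in liquid paraffin, as planned. Remove the loose hair, spread the scale thinly and apply a coverslip, using a second slide if the layer is too thick. With moderate light and the condenser lowered, work across the entire preparation in rows at ×40 total magnification, looking for mites and eggs.

Brushings are divided when no fleas have been seen and treatment depends on finding a trace of their faeces. In those circumstances, microscopy can overlook an isolated fragment, and half the debris is better spent on wet blotting paper, where the blood forms a reddish halo.

This puppy has already yielded live fleas and will be treated for them. Neither the presence nor the absence of a halo could alter that decision. The remaining question concerns mites, which the paper test does not detect, and setting material aside would only leave less in which to find them. Record mites and eggs from the slide. If none appear and the scaling still suggests Cheyletiella, collect more material and examine it in the same way.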